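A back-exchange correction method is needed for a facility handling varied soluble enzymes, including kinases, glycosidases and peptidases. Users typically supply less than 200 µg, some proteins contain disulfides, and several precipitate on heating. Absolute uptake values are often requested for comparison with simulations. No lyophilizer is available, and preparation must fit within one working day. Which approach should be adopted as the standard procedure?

Adopt a maximally deuterated control for each protein, prepared by chemical denaturation at room temperature, which avoids heating and lyophilization.

- Unfold 10 to 20 µg of concentrated protein for an hour in 6 M guanidine near pH 7.5, adding 10 mM TCEP for disulfides.
- Dilute into deuterated denaturant, matching the samples' final deuterium fraction, and label for two and four hours to confirm a plateau.
- Quench and analyze in triplicate, matching the samples' final composition, pH and timing.
- Divide each peptide's uptake by its control uptake, then multiply by its exchangeable amide count for absolute values.

Active peptidases may cleave themselves even in 6 M guanidine, so saturate them with an active-site inhibitor before unfolding. Also prepare an uninhibited control to check for lost peptides and supply the catalytic peptide, which a covalent inhibitor can hide.

Buy deuterated guanidine, since the ordinary salt contributes substantial hydrogen. If guanidine impairs digestion, use fresh deuterated urea. Peptide standards are useful for tracking drift but cannot correct sequence-specific losses.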